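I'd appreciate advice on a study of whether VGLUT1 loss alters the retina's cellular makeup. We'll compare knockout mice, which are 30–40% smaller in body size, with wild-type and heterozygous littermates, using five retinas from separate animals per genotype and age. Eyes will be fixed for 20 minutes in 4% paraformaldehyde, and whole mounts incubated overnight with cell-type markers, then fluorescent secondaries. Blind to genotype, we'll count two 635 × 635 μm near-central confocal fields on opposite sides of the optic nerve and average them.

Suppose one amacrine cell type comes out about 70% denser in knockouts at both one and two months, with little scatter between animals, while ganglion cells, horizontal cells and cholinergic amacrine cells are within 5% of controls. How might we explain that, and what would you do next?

Equal-sized fields sample equal fractions of the retina only if retinal areas match, so smaller knockouts could show higher density without extra cells. A 70% increase would require about 41% less area. Even if eyes scaled fully with a 30–40% lower body mass, area would fall only roughly 20–30%, and eyes are usually relatively spared. More decisively, compression would crowd the other populations too. Three cell types within 5% of controls leave it only a minor contribution.

The genotypes might also differ in how readily cells are detected. VGLUT1 loss removes photoreceptor and bipolar glutamate release, which could alter activity-dependent marker expression. Identical staining would not cancel that difference. To explain the whole effect, about 40% of these cells would have to escape detection in controls, or another population would have to acquire the marker. That is unlikely with a robust identity marker and uniform morphology, but is worth checking.

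The likeliest reading is a real, selective increase in this amacrine type, established by one month. Reduced developmental cell death following altered glutamatergic input is the leading explanation, with altered differentiation an alternative. The next steps are to confirm identity with an independent marker, then count these cells alongside cleaved caspase-3 staining across the first three postnatal weeks. Initially equal numbers followed by greater loss in controls would support enhanced survival, whereas an excess from the outset would favour altered specification. Whole-mount areas and peripheral fields would provide total numbers and show whether the increase extends across the retina.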